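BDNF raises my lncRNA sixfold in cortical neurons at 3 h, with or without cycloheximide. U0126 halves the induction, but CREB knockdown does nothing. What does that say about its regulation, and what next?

It is driven partly by MEK/ERK and may be a primary response gene, provided cycloheximide blocked translation and did little alone. However, RNA accumulating in cycloheximide could hide earlier inhibition by 3 h. If it is primary, SRF with Elk-1 is my first candidate, then MEF2. CREB remains possible, because residual protein, CREM or ATF1 can compensate.

1. Measure intronic and mature RNA at 15, 30, 60 and 180 minutes to distinguish transcription from stabilisation. Include cycloheximide with and without BDNF. Inhibition at the first rise would suggest a newly made factor, such as Fos.
2. Check that U0126 abolishes phospho-ERK, and confirm with trametinib, since U0126 can also inhibit MEK5. If induction persists, test the PLCγ/calcium and PI3K branches.
3. Knock down SRF and try dominant negative A-CREB, which blocks the whole family, with Arc and Fos as comparators.
4. Inspect published neuronal SRF, MEF2 and CREB ChIP data, then target candidate elements with CRISPRi.

Check the neighbouring genes too, as your transcript could be an enhancer RNA or readthrough.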